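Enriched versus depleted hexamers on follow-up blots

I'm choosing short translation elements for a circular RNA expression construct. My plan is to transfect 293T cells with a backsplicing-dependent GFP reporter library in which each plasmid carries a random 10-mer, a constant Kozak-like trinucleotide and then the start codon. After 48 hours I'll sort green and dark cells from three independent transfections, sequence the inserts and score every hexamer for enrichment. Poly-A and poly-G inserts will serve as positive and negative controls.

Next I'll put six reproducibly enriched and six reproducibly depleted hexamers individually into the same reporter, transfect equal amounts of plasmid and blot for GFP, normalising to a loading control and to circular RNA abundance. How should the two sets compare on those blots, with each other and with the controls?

If these blots looked fine but led you to a poor element, the likeliest blind spot would be something shared by every construct. The Kozak-like trinucleotide is one candidate, since it might help the hexamers work. But it is identical in both sets and fixes positions −3 to −1, including the most influential upstream base. It can raise everyone's output, but could only create the ranking through strong sequence-specific interactions. That might affect an occasional hexamer, but is unlikely to explain six against six, and would mainly matter when you change vectors.

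Another candidate is GFP from linear, trans-spliced or concatemeric transcripts, which normalising to circle abundance would not remove. These would need to supply much of the protein to distort your choice. That possibility matters for proving cap-independent initiation, but gives little reason to expect a reversal between screen and blot, because both use the same reporter and cells.

Finally, each hexamer was scored within many 10-mers, and transfected cells carry several plasmids, so individual scores are imperfect. Passenger plasmids mostly dilute enrichment, however, and choosing reproducible extremes should preserve the group difference.

I expect the enriched set to give clearly more GFP per circle than the depleted set. Enriched hexamers should vary, with the stronger ones near or possibly above poly-A, while depleted ones should be faint or undetectable, near poly-G. One or two exceptions would be unsurprising. Go ahead, and retest the best few in your final construct with the same trinucleotide and spacing.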